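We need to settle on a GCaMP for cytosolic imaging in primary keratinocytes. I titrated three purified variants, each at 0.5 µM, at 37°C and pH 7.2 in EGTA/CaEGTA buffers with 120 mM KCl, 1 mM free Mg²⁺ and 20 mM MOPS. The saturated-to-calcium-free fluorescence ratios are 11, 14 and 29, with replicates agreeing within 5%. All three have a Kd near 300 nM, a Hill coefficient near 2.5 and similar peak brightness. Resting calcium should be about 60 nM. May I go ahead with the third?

The usual approach is to pick the largest purified-protein fold change, and it can mislead when the buffers lack magnesium. Cytosolic magnesium can raise calcium-free fluorescence severalfold, by different amounts even in point mutants, without raising the saturated signal. Your titrations already contained 1 mM free Mg²⁺, however, so that effect is included in your ratios and binding constants. You can use them as they stand and proceed with the third variant.

1. Rank by R = Fsaturated/Fcalcium-free. The third variant has about twice the range of the runner-up, a gap far beyond your replicate scatter.

2. Estimate resting activation as θ = cⁿ/(Kdⁿ + cⁿ). With c = 60 nM, Kd = 300 nM and n = 2.5, θ is about 0.018 for all three.

3. Calculate maximum ΔF/F₀ as R/[1 + (R − 1)θ] − 1. This gives roughly 8, 10 and 18, so the third keeps a lead of about 1.8-fold. Put more faith in that proportion than in the absolute figures, because cellular responses can be half of R − 1 or less.

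4. Consider brightness separately. A wide range sometimes comes with a dim sensor, but your proteins have similar peak signals at equal concentration, so this does not change the choice.

5. Express the third variant in keratinocytes alongside the runner-up, using identical imaging settings. Apply a physiological stimulus such as ATP, and use ionomycin for the maximum response. This ordinary confirmation is worthwhile because the size of an advantage depends on the cell type.

6. Inspect the physiological traces for flat tops or non-exponential decays. These can signal saturation, which would distort comparisons of amplitude and timing.

If the third variant is bright enough in your cells and follows the stimulus without saturating, adopt it.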